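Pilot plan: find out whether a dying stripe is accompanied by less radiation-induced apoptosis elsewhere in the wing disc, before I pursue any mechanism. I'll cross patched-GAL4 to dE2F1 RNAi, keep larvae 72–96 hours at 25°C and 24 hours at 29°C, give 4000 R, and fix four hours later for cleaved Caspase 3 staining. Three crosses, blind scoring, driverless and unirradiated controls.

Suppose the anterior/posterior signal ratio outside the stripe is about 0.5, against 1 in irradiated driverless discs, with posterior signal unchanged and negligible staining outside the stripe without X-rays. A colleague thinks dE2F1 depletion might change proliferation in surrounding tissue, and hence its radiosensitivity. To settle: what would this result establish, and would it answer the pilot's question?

A ratio can fall because its numerator drops or its denominator rises, so the first concern is that the stripe increases posterior death. The unchanged posterior signal rules that out. The driverless ratio of 1 shows that the compartments normally respond alike, and the unirradiated discs show that staining outside the stripe is radiation-induced. The anterior signal has therefore fallen by about half, provided it is measured over comparable areas and depths.

The colleague's suggestion is biologically reasonable, since dying cells can alter their neighbours' proliferation and cell-cycle state affects radiosensitivity. However, even if altered proliferation accounted for the entire reduction, there would still be less radiation-induced apoptosis outside the stripe. It is a candidate mechanism, and would undermine only the stronger claim that dying cells send a dedicated survival signal.

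A related concern is that patched-GAL4 can be active weakly, or earlier in development, in anterior cells beyond the visible stripe. Some dE2F1 depletion there could lower the apoptotic response directly. Its contribution cannot be judged from these data, but it too concerns the cause of the reduction, whereas the pilot asks only whether the reduction accompanies the stripe.

The result would answer the pilot's question with a yes. With the stripe's death confirmed in the unirradiated discs, it would establish that anterior tissue outside the stripe shows roughly half the usual cleaved Caspase 3 signal four hours after 4000 R, while the posterior is unaffected. It would not establish that the dying cells cause the reduction, or that the spared cells survive in the long term. The pilot can proceed as designed, leaving EdU labelling, driver lineage tracing and an independent way of killing the stripe for the mechanistic work.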